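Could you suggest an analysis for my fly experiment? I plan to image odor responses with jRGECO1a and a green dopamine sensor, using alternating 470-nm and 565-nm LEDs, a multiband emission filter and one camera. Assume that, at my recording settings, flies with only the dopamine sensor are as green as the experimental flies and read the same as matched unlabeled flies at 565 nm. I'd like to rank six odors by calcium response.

The natural first move is to take ΔF/F directly from the red frames, and for you that is right. It would be questionable if violet light from a 565-nm LED's 425-nm side peak were getting through and lighting up the green sensor. But your equally bright green-only flies match the blanks under that LED, so the sensor contributes nothing appreciable there. These frames need neither unmixing nor an added longpass. Keep your settings, subtract background, normalize each trial to its pre-odor baseline and rank the odors by mean response across flies.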